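A normal target-gene sequence looks like proof that a cattle bacterium is drug-susceptible, but I gather that this reading is too quick. Many isolates carry a second, divergent version that the reference primers miss, and the mutation may lie only there. A negative covers only the variants that the test can recognise.

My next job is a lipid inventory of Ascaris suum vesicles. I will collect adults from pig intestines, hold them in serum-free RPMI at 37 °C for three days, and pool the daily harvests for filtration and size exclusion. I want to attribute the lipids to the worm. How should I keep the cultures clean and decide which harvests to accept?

Accepting a harvest means declaring a whole range of organisms absent, and a selective test will pass whichever ones it cannot see. Agar and an endotoxin assay would be my reference primers, with mycoplasma as the version that both miss. Its membranes could co-purify with vesicles, and I'd list bacterial lipids as the worm's.

Like the second gene, it needs its own assay. It also needs its own drug, since it can persist through washing, penicillin, streptomycin and amphotericin B. I'll supplement those three with ciprofloxacin, at 10 µg/mL in the wash saline and 5 µg/mL in the medium, renewed daily. Each day's collection will stay separate until its mycoplasma PCR and its plate are both negative.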